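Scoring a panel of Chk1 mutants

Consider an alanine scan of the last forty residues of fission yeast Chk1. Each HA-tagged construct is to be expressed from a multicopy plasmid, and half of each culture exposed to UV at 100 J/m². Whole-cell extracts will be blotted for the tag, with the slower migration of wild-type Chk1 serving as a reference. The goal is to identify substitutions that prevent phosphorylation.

This blot identifies positives, but its negatives need a second assay. Multicopy D469G and D469A both fail to shift in extract after UV, yet immunoprecipitation reveals serine 345 phosphorylation in D469G while D469A remains blank. A shifting wild-type control cannot distinguish such cases.

Retest each nonshifter, untreated and irradiated, beside wild type and S345A. Make extracts with phosphatase inhibitors and mix 10 mg of protein with 100 µL of F7 anti-HA in 500 µL. Rotate at 4°C for one hour, and for a second hour with 50 µL of protein A beads. Wash three times with lysis buffer, then boil for five minutes in 120 µL of 2× Laemmli buffer. Resolve two 55 µL portions on 8% gels, probing one for phospho-S345 (SN252-1) and one for HA (Y11), both at 1:1000.

Score a reproducible, UV-dependent band absent from S345A as phosphorylation, regardless of strength. Repeat assays with poor recovery or failed controls. Where recovery is comparable and wild type is strong, record a blank as "no detectable S345 phosphorylation."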